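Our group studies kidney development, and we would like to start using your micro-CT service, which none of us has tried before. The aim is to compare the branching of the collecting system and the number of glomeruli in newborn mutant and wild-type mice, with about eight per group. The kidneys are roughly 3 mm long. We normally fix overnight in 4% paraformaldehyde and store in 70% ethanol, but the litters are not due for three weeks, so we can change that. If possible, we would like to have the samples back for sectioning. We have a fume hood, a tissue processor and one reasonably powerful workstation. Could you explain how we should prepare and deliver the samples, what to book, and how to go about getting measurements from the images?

Keep your fixation and ethanol storage. Rehydrate, stain in buffered Lugol's (about 1% total iodine) for 24 to 48 hours, and deliver in 1% agarose in sealed, coded 0.2 ml tubes, one kidney per animal.

Book a pilot with two spare kidneys now, at 2 to 3 µm voxels, allowing a few hours each. Then book all sixteen, mixing genotypes across batches. If contrast is weak, try phosphotungstic acid, though it's harder to remove. Iodine clears with sodium thiosulfate before wax processing, but test your antibodies.

Also pilot one unstained in closely trimmed paraffin, ready for sectioning, with a longer scan, drift correction and phase retrieval. Results vary between labs, so check it against sections.

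Segment ducts in 3D Slicer, skeletonise in Fiji, and count glomeruli blind, validating against sections. Immature glomeruli and fine tips may be indistinguishable, so if those matter, save the other kidney for whole-mount immunostaining and light-sheet imaging.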